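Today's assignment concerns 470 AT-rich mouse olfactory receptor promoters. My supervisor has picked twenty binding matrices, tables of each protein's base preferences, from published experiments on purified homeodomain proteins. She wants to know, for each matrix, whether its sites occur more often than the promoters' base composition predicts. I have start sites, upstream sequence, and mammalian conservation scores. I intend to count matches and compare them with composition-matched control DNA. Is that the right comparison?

Matched backgrounds do cause trouble in these promoters during motif discovery. When MEME has to find patterns from scratch against a model of the surrounding DNA, it misses the real homeodomain motif, and it takes a genome-wide promoter background to bring homeodomain-like motifs out of that program.

But my twenty matrices are already chosen. Each one gets counted, so there is no discovery step in which a motif could be overlooked. Her question is also explicitly about excess over composition, which is exactly what a matched control measures. A genome-wide comparison would mix that up with the plain fact that these promoters are AT-rich.

Here is the procedure.

1. I'll take the 200 bases upstream of every start site and remove near-duplicate promoters, so that recently copied genes don't count as independent evidence.
2. I'll fix a match threshold for each matrix before looking at results, and count sites on both strands.
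3. I'll make 10,000 shuffled versions of the set, preserving each promoter's dinucleotide frequencies, and scan them identically. Enrichment is the real count divided by the mean shuffled count. The p-value is (b + 1)/10,001, where b is the number of shuffled sets with at least the real count.
4. I'll compare the counts with those in the adjacent 200 bases upstream.
5. I'll compare conservation at the matched sites with conservation at other promoter bases.
6. I'll correct each test for twenty matrices by multiplying its p-values by twenty, capping them at one.
7. I'll plot site positions relative to the start site. TATA boxes in these promoters cluster sharply while failing the adjacent-window and conservation tests, so position adds information.

The matrices came from independent binding experiments, so I can use all the nonredundant promoters without holding any back. The shuffle comparison answers her question, and the other results describe the sites further. I'm going ahead with the matched controls as planned.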